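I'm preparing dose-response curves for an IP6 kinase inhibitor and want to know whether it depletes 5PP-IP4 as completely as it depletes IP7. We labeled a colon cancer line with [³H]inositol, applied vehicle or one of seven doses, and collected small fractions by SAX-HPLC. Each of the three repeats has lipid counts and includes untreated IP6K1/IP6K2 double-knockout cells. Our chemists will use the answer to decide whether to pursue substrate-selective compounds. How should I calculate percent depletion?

Normally you would divide each treated peak by vehicle and take zero counts as full depletion, but the 5PP-IP4 position may never reach zero. That peak can be largely IP6K-dependent in untreated cells and still retain an unidentified co-eluting component after total kinase loss. IP7 can become undetectable, so even a nonselective inhibitor could seem to spare 5PP-IP4 and mislead your chemists.

Let the knockout set the floor, once you have verified that it lacks detectable IP6K3, IP7 and IP8. Use standards to split 5PP-IP4 from the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. This neighbor can climb when the kinases are lost, so including it could flatten your curve.

Within each repeat, express the 5PP-IP4 window relative to lipid counts, giving V for vehicle, D for a dose and K for knockout. Percent depletion is 100 × (V − D)/(V − K). Compare that curve with the one for IP7.

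The formula assumes a constant remnant, which is unproven, and the pattern rests on one cell line. Treat the knockout with vehicle and your top dose to check whether the compound moves the floor.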